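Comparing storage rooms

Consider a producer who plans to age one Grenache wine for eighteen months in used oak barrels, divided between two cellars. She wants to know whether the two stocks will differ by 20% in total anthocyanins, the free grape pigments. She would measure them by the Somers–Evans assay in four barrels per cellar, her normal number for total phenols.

Replication suited to one measure can fail for another. In low-anthocyanin Touriga Franca matured for a year in new French oak, Somers–Evans anthocyanins have a between-barrel coefficient of variation (CV, standard deviation/mean) near 30–50%, some ten times that of total phenols. This need not carry over to Grenache in used wood, but if it does, four barrels would usually miss her difference.

Near final age, she should sample six matched barrels twice each, running Somers–Evans in triplicate with paired draws on different days. The same samples should undergo the pH-differential assay, which can give CVs of 3–10% in other barrel-aged reds.

A Somers–Evans CV up to about 10% justifies keeping it. Above that, draws that disagree as much as barrels call for better handling and daily consistency, then another pilot. With agreeing draws, she should try the pH-differential assay if it alone is steady, or add barrels if neither is.

For 80% power at 5% significance, she then samples roughly 2 × (2.8 × CV/20)² barrels per cellar, entering CV in percent.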